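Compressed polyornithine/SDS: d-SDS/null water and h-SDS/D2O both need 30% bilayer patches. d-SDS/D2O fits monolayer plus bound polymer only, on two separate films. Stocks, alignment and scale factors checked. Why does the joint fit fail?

Most likely the joint fit forces one patch coverage on films that differ. Deuteration can shift assembly beneath the monolayer, for reasons still unclear, so two agreeing contrasts don't predict a third. Deuterated SDS nearly matches D2O, but polymer wrapping the patches should still show.

First check that the patch layer uses about 7 × 10⁻⁶ Å⁻² for deuterated tails, with D2O filling the uncovered 70%, and allow for the polymer's H/D exchange. Simulate d-SDS/D2O with 0% and 30% patches, removing their polymer along with them. If the curves overlap within error, this contrast can't decide.

Otherwise, share the monolayer, bound polymer and layer thicknesses, but let the patches and their polymer vary in amount by contrast, including zero. Keep that freedom only if it clearly improves the fit.

Report zero as no extended structures resolved, since patches with little polymer could hide. The effect isn't established for polyornithine, so compare compression histories and check each isotopic composition by ellipsometry.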